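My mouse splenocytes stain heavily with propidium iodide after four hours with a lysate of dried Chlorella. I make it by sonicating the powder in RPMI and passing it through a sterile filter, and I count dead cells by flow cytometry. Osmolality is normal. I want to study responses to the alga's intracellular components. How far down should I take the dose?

Try washing the biomass before lowering the dose. Even freshwater algae carry cultivation residues, which pass through filters once dissolved, and normal osmolality does not exclude their effects.

Give the intact powder two gentle washes in RPMI at 10% w/v, using the slowest spin that pellets it. Refill to the original volume, then sonicate cold. Run old lysate, new lysate and washes through your assay at matched powder equivalents. Toxic washes with a milder lysate indicate removable material, although they do not identify it. Confirm that protein and pigment stayed with the biomass, then try half the new limit.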